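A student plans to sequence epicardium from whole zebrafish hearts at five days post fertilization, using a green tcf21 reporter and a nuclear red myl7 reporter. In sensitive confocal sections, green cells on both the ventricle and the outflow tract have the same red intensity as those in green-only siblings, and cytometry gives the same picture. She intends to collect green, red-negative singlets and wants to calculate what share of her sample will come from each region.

Let the hearts supply V ventricular and O outflow tract epicardial cells, recovered equally. If the gate rejects a fraction f of ventricular cells, (1−f)V remain, making the outflow tract share O/[O+(1−f)V].

With myl7:mCherry-CAAX at 96 hours, some ventricular epicardium is dimly red. Excluding red then makes f positive and probably inflates that share, so those cells should be located and kept.

Her epicardial cells show only background red in both regions. Thus f is effectively zero, and the shares remain O/(O+V) and V/(O+V). She should sort as planned.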